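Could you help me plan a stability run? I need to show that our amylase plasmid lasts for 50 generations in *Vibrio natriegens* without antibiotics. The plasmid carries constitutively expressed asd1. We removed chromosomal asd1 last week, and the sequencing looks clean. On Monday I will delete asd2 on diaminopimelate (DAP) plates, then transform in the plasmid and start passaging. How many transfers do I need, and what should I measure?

Transform before Monday's deletion, or you will probably have no strain to passage. Added DAP does not seem to rescue *V. natriegens* once synthesis is gone. Poor import is suspected but unmeasured. Your first knockout was easy because asd2 still worked.

1. Check that the plasmid is compatible with your editing vector, has a separate temporary marker, and lacks the asd2 guide target and homology arms.
2. Introduce it, then delete asd2 on ordinary salt-supplemented medium, selecting for both plasmids.
3. Edit an empty-vector strain on DAP alongside. This route is standard for essential genes but unproven here, and getting deletions only with complementation would point to failed DAP rescue.
4. Verify both loci by PCR from outside the arms and by sequencing, then cure the editing vector.
5. Passage triplicate cultures without antibiotics or DAP. A 1:1,000 dilution allows about ten generations, so five rounds will do.

At each transfer, plate without antibiotics, score the fraction of colonies carrying the plasmid, and assay amylase, since cells can keep asd1 while losing production.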